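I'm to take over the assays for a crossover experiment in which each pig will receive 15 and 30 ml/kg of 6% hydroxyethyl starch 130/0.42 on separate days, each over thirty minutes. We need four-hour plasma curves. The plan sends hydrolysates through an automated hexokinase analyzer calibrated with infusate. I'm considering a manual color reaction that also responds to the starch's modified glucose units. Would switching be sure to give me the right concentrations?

No, it wouldn't be sure to, although it is the better default. The advantage of measuring total glucose after infusion is inferred from chemistry, and the color reaction could have its own nonlinearity or interference.

Staying with the analyzer risks lowering both curves. Automation doesn't make hexokinase detect substituted glucose. At either dose, an enzymatic assay can fall roughly a fifth short of total glucose by minute thirty, and the difference is still there four hours later. Early removal of lightly substituted starch is the probable reason. Having each pig as its own control won't rescue absolute concentrations, and I can't treat my first post-infusion tube as a point where the methods ought to agree.

For each hydrolysate, I'll boil 0.5 ml with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes under the hood, cool it and read it at 405 nm.

First I'll put pre-dose plasma and freshly prepared cold spikes covering my concentration range through both assays. High blanks or mismatched spikes will mean that I have interference or calibration to fix. Once those pass, I'll measure total glucose in every sample from both periods.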